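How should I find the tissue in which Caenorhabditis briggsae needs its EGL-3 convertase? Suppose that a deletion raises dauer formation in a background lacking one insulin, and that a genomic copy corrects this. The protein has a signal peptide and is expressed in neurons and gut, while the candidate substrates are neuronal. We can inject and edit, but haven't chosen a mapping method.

Best answer: People will ask about background mutations, but correction by the genomic copy would dispose of those.

Notice instead that you are mapping a protein that may leave its cell. A promoter fixes the place of synthesis, and a released product can work somewhere else. If you mapped by adding the gene back, gut enzyme might process neuronal precursors, and you could declare a gut requirement that doesn't exist.

In C. elegans, convertases can rescue insulin-dependent dauer formation from the intestine as well as from neurons, possibly because they are secreted. Support is limited, and labs studying other traits see rescue confined to certain neurons. For your species it is only a suspicion to test.

Make tissue-specific removal your main method. Excise the endogenous gene in neurons, in gut and in both, keeping the insulin mutation throughout. Alongside this, try single-copy rescue from neurons, gut and a tissue lacking the enzyme, against non-transgenic siblings. Rescue from that last tissue would suggest distant action, while the excisions should show where the enzyme is normally needed.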